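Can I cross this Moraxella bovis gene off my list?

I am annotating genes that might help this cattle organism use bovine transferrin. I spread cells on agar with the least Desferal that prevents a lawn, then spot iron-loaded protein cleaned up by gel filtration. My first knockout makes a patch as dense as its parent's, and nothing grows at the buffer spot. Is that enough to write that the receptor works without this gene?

Not yet, because a strain with no receptor at all might make the same patch. Your buffer spot shows that the agar cannot feed the cells. It says nothing about iron arriving with the transferrin, some of which probably comes loose and enters through other transporters. Gel filtration does not prevent that kind of growth.

Get a tbpA-null strain and plate it alongside the parent on a Desferal series, initially 10 to 50 µg/ml. Keep only the concentrations at which it makes no patch and the parent grows strongly. This matters more than anything else you could change.

Next, repeat your knockout at the bottom and top of that interval, with the null included each time. Normal growth at both supports your sentence. Failure at both suggests a requirement, which you should confirm by complementation. Failure only at the top points toward a supporting role.

That starting series is borrowed from one M. catarrhalis background on one medium, so extend it if your strains do not separate.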